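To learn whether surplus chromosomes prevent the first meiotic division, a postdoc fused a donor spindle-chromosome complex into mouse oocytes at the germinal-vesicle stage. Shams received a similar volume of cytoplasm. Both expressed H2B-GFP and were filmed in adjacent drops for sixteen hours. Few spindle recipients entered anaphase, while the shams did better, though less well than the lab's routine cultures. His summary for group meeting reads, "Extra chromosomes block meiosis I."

The summary goes beyond the evidence. Adjacent drops receive the same exposure, but oocytes carrying extra chromosomes may be harmed more by it. That could enlarge the gap or produce all of it. The underperforming shams already suggest stress from imaging or handling.

He should repeat the fusions and leave half of each group in the incubator, keeping reporter, medium and timing the same. At sixteen hours, he should score polar bodies in all four groups and check segregation with spreads. He can then calculate the sham proportion dividing minus the recipient proportion, once for filmed cells and once for incubator cells, and check that batches agree.

Whatever deficit survives in the incubator can be credited to the transfer. If none survives, and the confidence interval rules out a meaningful one, the failure depends on imaging. Light damage to the additional labeled chromatin would be one possible explanation, though an untested one.

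For now, his slide should say, "Fewer recipients entered anaphase under live imaging, possibly because they are more sensitive to it."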